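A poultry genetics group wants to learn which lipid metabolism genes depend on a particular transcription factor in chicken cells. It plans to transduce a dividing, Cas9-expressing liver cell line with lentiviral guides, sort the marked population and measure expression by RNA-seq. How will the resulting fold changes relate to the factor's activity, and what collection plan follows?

The customary plan allows a week or more for editing to finish, but it assumes that the response will still be there. Write a transcript's pooled level, relative to control, as 1 + q × d, where q is the proportion of cells lacking the factor and d is their fractional change. Editing and protein decay raise q initially. After that, any fall in q or weakening of d pulls the measurement toward 1, so later need not mean stronger.

Such a return to baseline occurs for Gata3 in mouse Hoxb8-FL progenitors, whose signature on days 3–5 is missing from day 7 onward. Which term is responsible is unsettled. Results also vary among laboratories, making this something to test in chicken cells.

The formula favors sampling soon after the protein goes. Sort on day 4, or take day 2 as a workable date if the factor is essential. Sort the same cultures again on day 9, comparing each harvest with its own safe-locus controls. Use the early fold changes unless day 9 matches them in strength.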